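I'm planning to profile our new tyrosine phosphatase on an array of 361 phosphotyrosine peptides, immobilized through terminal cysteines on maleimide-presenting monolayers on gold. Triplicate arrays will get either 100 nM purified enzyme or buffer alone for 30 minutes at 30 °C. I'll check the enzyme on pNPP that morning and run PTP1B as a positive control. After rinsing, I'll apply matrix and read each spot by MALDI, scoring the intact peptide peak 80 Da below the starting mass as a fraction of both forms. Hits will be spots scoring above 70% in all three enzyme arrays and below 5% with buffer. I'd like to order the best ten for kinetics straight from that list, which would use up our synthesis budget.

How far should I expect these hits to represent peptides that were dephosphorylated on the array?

A peak 80 Da below the starting mass can arise without any enzyme, because phosphotyrosine can lose HPO3 in the spectrometer and a synthetic peptide can contain unphosphorylated material. Both depend on the peptide, so either could mimic specificity. But both would also appear at the same spot on your buffer arrays, and your 5% ceiling excludes them as explanations for a score above 70%.

That argument needs the two sets of arrays to behave similarly in the instrument. The treated ones will have seen protein and whatever salt or glycerol came with it, which could alter matrix crystallization. Rinsing should remove most of that, and I can't see the residue raising fragmentation from under 5% to over 70% three times over. A contaminating protease or damage to the monolayer would remove signal or give other masses, whereas you require the intact peptide minus phosphate. A contaminating phosphatase would give the right mass, but a trace passenger in 100 nM purified enzyme would have to be very active, and nothing you describe suggests one. Even then, the dephosphorylation would be real.

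The two peaks within a spot are less comparable. Removing phosphate changes how readily a peptide ionizes, often favoring the product in positive ion mode. If the product responded three times as strongly, for example, a score of 70% would mean about 44% conversion. That could shuffle your ranking, but it could not make an untouched peptide into a hit.

Your best substrates may also all approach completion within 30 minutes, and tethered peptides meet the enzyme differently from free ones. I would therefore expect the order to change in solution, with the ten you pick being good substrates though not necessarily the fastest ten. Your kinetics will establish how they compare.

I'm confident that essentially all hits meeting your criteria will have been dephosphorylated on the array. Provided the pNPP and PTP1B controls behave, go ahead and order the ten straight from the list.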